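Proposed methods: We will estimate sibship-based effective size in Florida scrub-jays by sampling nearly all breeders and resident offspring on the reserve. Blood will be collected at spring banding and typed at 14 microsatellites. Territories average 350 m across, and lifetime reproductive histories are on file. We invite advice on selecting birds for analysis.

Review: Selection matters here because the data come in family clusters and the statistic measures family resemblance. Any rule for breaking up the clusters helps determine the result, especially if it spills into adjacent ones.

It would be natural to exclude kin over several territories and assume that Ne could only increase. In intensively sampled wolves, though, it can drop by around two-fifths as exclusion grows from 10 to 25 km. This is unexplained and thinly documented, but if jays behave likewise, you would exaggerate the reserve's vulnerability.

Please specify thinning of first-degree pairs within about 350 m, with additional runs at half and twice that distance. Calculate demographic Ne from completed lives, counting only offspring that gain territories, and favour the distance that matches it. The wolf shortcut of counting groups would need its own calibration in jays.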